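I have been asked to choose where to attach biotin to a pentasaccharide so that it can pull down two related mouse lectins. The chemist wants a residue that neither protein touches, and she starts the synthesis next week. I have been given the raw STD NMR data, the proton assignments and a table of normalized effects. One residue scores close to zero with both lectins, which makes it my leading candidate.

I should overlay each lectin's unfiltered off-resonance spectrum on the free sugar's before choosing a site, keeping buffer, field and temperature identical. Even with ligand in large excess, exchange can broaden an essential residue until it gives no STD, so that low score could put biotin inside the binding site.

I will compare widths and heights for all assigned protons. If either lectin causes severe selective broadening, I will discard its percentages and count both broadened and STD-positive residues as probable contacts. My candidate qualifies only if it stays sharp and lacks STD with both proteins.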